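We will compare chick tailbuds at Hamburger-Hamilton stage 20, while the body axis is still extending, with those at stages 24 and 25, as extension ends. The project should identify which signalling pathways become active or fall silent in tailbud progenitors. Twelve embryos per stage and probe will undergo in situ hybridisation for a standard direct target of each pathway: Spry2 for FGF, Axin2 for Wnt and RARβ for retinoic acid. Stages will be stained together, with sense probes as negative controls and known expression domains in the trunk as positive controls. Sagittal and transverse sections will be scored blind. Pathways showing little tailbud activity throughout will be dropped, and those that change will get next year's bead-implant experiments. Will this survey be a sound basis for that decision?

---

Stage 24 and 25 embryos are bulkier than those at stage 20, so poorer probe penetration could mimic a pathway falling silent. The tailbud itself stays small and exposed, though, and sections would reveal a stained rim around an empty core. With the stages stained together, I am not worried about that. The progenitor population also shrinks as extension ends, but blind scoring in two planes should distinguish a smaller domain from fainter cells.

The trunk controls give me more pause. They show that each probe works, but they do so in cells in a different developmental state. Transcribing even a direct target requires suitable receptors, cofactors and accessible chromatin as well as the signal. A blank tailbud beside a stained trunk could therefore mean either that there is no signal or that this gene reports it poorly in progenitors. Twelve embryos would simply repeat that ambiguity twelve times.

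For Spry2 and Axin2 this should matter little. Both are expressed in the extending tailbud, so stage 20 supplies a reference within the right tissue. RARβ is different. Caudal FGF opposes retinoid responses, and Cyp26a1 clears retinoic acid from the early tailbud, so I expect a low starting level. Raldh2, which makes retinoic acid, appears in the chick tailbud late in extension. A modest local rise might then affect progenitors while leaving RARβ undetectable, especially if colour development is stopped when the strong trunk domain looks right. Retinoic acid would be scored as low throughout and dropped without ever being tested.

I would trust the survey to promote pathways that change, but not to eliminate one on a single quiet target. I am confident of that gap, though unsure whether RARβ will actually miss a rise. Before dropping any pathway, expose early and late tailbuds to its agonist for a few hours to confirm that the target can respond there, and probe untreated tailbuds for a second direct target. Drop it only if induction works and both targets otherwise stay low.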